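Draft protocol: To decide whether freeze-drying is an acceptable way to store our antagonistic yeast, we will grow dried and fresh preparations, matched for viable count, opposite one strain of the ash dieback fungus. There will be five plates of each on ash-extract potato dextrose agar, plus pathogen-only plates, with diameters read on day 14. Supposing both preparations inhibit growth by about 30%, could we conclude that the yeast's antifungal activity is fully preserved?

Comments: This treats equal growth of a target as proof of equal injury to it. But growth is tallied up to the moment it stops, whether the stop is temporary or final, so matching sizes can conceal opposite fates.

At 30% inhibition, this fungus can be either dead or fully viable. Killing may come through lysis once the colony has already spread. If your fresh yeast kills and the dried one no longer does, you could still get matching diameters and approve the method. Moreover, a yeast with no antagonism can give roughly 15–30%, so the result might reflect no specific activity in either preparation.

You could conclude only that they restrict this strain's expansion similarly. To accept the storage method, compare what survives as well.

1. Run both preparations against at least two pathogen strains, because killing may show in only one, and add a non-antagonistic isolate as the baseline.

2. Following the diameter reading, replate an equal plug of fungus from the same position on every plate, avoiding the yeast.

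3. About two weeks later, calculate vitality as 100 × treated regrowth/control regrowth, leaving out the plug. Mark as doubtful any plug that yields yeast, which could still be suppressing the fungus.

4. Accept freeze-drying for this assay only if the preparations agree in both vitality and inhibition for each strain.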